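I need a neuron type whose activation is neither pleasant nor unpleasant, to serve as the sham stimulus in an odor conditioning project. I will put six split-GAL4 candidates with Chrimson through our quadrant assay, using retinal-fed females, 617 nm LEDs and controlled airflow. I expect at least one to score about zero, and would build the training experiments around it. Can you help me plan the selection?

Add a seventh cross, empty split-GAL4 to the same Chrimson stock, and look for the candidate that behaves like it. That control prefers red light in your conditions, so a line scoring zero may be aversive enough to cancel the attraction. It might only lack the control's bias, but choosing it risks putting a punishment into your sham treatment. Empty GAL4 would not warn you, since it has no such preference.

1. Prepare all seven genotypes with the same rearing and retinal feeding, and rotate them through one arena at one intensity.
2. Test 20 females per group, aged 3–7 days, lighting each diagonal pair of quadrants in turn.
3. Average (lit − unlit) / total across the final five seconds of both presentations.
4. Subtract the control mean from each candidate mean. Build confidence intervals from the standard error √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation among groups and n counts them.

Decide beforehand how large a difference you can tolerate. Choose a sham line whose interval lies within that margin of the control, even though its flies favor the light.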